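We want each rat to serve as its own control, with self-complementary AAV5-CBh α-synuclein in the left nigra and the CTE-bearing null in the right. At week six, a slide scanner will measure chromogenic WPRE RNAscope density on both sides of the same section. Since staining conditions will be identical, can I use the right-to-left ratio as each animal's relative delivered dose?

A quick reading of that ratio would label the right side underdosed when it may not be. This null produces lower density even at one and a half times the dose, and sharing a slide won't fix that. Why it happens remains open.

Use droplet digital PCR to match inputs, then compare anatomical spread between sides. In a few rats collected ahead of degeneration, assess staining and vector DNA for each side separately. Less DNA on the right means checking that lot and injection. If DNA matches while staining differs, drop the ratio and leave both doses alone.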